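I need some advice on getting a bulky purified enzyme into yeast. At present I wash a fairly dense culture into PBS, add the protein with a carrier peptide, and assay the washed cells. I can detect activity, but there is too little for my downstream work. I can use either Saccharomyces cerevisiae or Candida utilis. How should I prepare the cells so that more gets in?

Change the buffer first, and harvest earlier. Stripping the wall seems the obvious remedy, but with Xfect peptide, both species take up even 465 kDa β-galactosidase about as well with their walls on.

Regrow the culture in YPD and collect it below OD600 1. Suspend the intact cells in 10 mM MES, pH 6.0, without salt, then give them an hour with the protein–peptide complexes. In C. utilis, this can more than double activity. These conditions come from a single strain, so check MES against PBS in yours at early and mid-log phase.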